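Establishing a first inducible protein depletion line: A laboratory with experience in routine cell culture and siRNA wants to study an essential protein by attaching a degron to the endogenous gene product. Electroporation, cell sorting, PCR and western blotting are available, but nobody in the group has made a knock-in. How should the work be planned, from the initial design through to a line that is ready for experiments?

Use dTAG, which needs only one knock-in, and allow three months.

1. Choose a near-diploid line and a terminus known to tolerate tags.
2. Order two guides cutting within about 10 bases of the insertion site, and an FKBP12(F36V)-HA-mNeonGreen donor with 500 to 800 base arms and disrupted guide sites.
3. Electroporate Cas9 ribonucleoprotein and donor. Sort fluorescent cells after a week, freeze some, and clone the rest.
4. Screen about 50 clones by PCR for homozygous insertion, then sequence the junctions.
5. Confirm that untreated clones match parental growth and protein levels, since tagging may shift expression. Use an antibody against the protein itself, as anti-HA cannot detect the parental version. Then test 50 to 500 nM dTAGV-1 over 1 to 24 hours, aiming for over 90% loss relative to parental cells.
6. Bank two or three mycoplasma-free clones, using parental cells with and without degrader as controls.

If only heterozygotes survive, switch terminus. If degradation is poor, try AID2, which also requires OsTIR1(F74G).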